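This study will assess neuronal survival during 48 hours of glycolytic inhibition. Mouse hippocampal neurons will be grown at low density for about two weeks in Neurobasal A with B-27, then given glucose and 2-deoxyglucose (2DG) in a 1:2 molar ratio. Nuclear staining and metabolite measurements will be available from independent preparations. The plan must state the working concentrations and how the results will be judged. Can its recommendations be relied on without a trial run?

**Treatment.** The starting mixture will be 10 mM glucose with 20 mM 2DG. Conditions will be identified by both concentrations and never pooled by ratio. In this culture system, 10/20 mM produces no detectable excess death through 96 hours, while 48-hour death increases successively at 5/10, 2/4 and 1/2 mM. Scaling down to be gentle would therefore work against the aim. The mechanism is unknown.

**Controls.** Every preparation will include normal medium and a glucose-matched control in which mannitol replaces 2DG to match osmolarity. Survival in low glucose alone will not count as evidence that a mixture is safe.

**Survival.** The dead fraction will be propidium iodide-positive nuclei divided by Hoechst-positive nuclei, scored at 48 and 96 hours. Differences from each control will be summarized with the preparation as the replicate.

**Excess death.** If the glucose-matched control fares worse than normal medium, the medium will be corrected first. If only the mixture fares worse, several absolute concentrations at 1:2 will be compared, each with its own control. Dilution will not be presumed helpful, and pairs above 10/20 mM will not be presumed safe.

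**Inhibition.** NADH/NAD+ will be measured after two hours in the exact mixture selected. A ratio below that of its matched control will be accepted as an indirect sign of inhibition.

**What can be relied on.** The control design, the scoring and the rule against treating equal ratios as equivalent need no trial. The direction of the trend is sufficient to choose the starting mixture, although the evidence is limited and supports no threshold. The 10/20 mM recipe works in this medium but is not a proven optimum, and survival and inhibition still need confirming in the laboratory's own cultures.

**Decision.** A trial run at 10/20 mM will come first. The main study will proceed only if it shows inhibition with survival matching both controls.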